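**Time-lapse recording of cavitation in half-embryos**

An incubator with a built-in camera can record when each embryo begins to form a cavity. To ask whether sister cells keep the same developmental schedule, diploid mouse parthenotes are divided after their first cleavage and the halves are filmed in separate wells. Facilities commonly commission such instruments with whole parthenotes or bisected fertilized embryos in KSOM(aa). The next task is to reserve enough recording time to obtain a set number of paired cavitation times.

A successful commissioning run does not establish that the experimental embryos will grow. Halves of parthenotes can mostly fail in KSOM(aa) while both commissioning groups develop well, leaving days of film with few paired times. Settle the medium before reserving the instrument.

First, obtain SAGE 1-Step and at least one other commercial single-step human IVF medium, such as CSC or GM501. None is known to be best.

Second, distribute about 25 divided parthenotes to each medium, drawing on the same activations. Keep whole parthenotes and, if possible, divided fertilized embryos as controls. These reveal general problems but cannot validate the medium for parthenote halves.

Third, establish a reference culture. Divide embryos within five hours of cleavage and place each cell in 75 µL in a round-bottomed 96-well plate. Leave them for 72 hours at 37°C in 6% CO₂ in air, with no oil or medium renewal. If the camera requires other dishes or gas, repeat the pilot under those conditions.

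Fourth, record how many pairs produce two, one or no blastocysts. Survival just after division gives no warning of later arrest. When parthenote halves alone fail, change the medium before adjusting the manipulation.

Fifth, calculate the oocyte requirement as N/(a × s × q × r). N is the target number of pairs, a the diploid 2-cell fraction, s the pair survival after division, q the two-blastocyst fraction, and r the fraction with both recordings usable. Take a lower confidence bound for q, and reserve N/(q × r) pairs of wells.

Finally, if the embryos are stained afterward, a roughly twofold epiblast difference between sisters does not by itself indicate poor culture.

This precaution derives from one laboratory's experience with B6C3F1 eggs and homemade KSOM(aa) in atmospheric oxygen. Whether it extends to microdrops, low oxygen or purchased KSOM(aa) is unknown, and adding the facility's usual medium to the pilot provides a direct check.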